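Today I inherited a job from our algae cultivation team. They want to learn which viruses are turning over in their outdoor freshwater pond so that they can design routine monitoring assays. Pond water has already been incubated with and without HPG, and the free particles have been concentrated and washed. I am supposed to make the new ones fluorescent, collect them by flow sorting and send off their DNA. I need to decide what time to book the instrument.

I should book the evening. A half-hour click would suit the algae themselves, but their viruses are so faint on a cytometer that I could lose them among background events.

I will give the reaction six hours, dark and at room temperature, using argon-bubbled solutions in a closed tube with minimal headspace. The dye stays at only 0.1 µM AF647-picolyl-azide, supported by 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of aminoguanidine and fresh sodium ascorbate. Without oxygen, Cu(I) lasts, and these conditions can brighten virions and reduce background together. The DNA should amplify, though I cannot promise intact genomes.

After washing and SYBR Gold staining, I will keep the tubes cold and sort within 12 hours. Chlorophyll overlaps AF647, so the identically treated no-HPG sample must define my gate.

For pond water, this timing is only an informed starting point. I will also click portions of both concentrates for 30 minutes and compare at unchanged settings, switching only if those resolve well enough.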